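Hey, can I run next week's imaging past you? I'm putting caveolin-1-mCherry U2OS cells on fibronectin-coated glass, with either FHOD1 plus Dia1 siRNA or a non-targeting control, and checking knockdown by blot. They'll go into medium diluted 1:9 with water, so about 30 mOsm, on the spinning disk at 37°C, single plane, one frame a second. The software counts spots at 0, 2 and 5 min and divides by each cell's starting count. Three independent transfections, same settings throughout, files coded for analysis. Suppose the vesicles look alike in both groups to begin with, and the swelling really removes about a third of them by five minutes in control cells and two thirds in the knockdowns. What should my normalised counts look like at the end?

The first thing I'd weigh is bleaching, since five minutes at one frame a second is about 300 exposures, and dim spots could slip below your threshold. To pass for the control response, fading alone would have to remove a third of the spots. With modest spinning-disk illumination, that is unlikely for reasonably bright caveolin-1 puncta. Your groups also start with similar vesicles and receive the same light, so bleaching should affect them similarly and would not create a twofold difference. If it cost you 10% of the spots, for illustration, you would get about 0.60 and 0.30. A matching movie in isotonic medium would tell you the size of that loss.

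The other consideration is that swelling could move spots out of your single plane. That would matter in a section through the middle of the cell, but the bottom surface is anchored to fibronectin and should stay largely in place over five minutes. Imaging near that surface, with focus lock on during the medium change, should keep this loss small compared with your effect. Take the time-zero frame just before the switch so that the denominator includes any spots that disappear quickly.

Your normalised counts should therefore go from 1 to about 0.67 in controls and about 0.33 in the FHOD1 plus Dia1 knockdowns at five minutes, with scatter between cells and perhaps slightly lower values in both from fading. The two-minute values will probably lie between the start and end points, though the decline need not be linear. The knockdowns should finish with about half the surviving fraction of the controls, which you can read as greater loss of caveolin-1 spots on swelling.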